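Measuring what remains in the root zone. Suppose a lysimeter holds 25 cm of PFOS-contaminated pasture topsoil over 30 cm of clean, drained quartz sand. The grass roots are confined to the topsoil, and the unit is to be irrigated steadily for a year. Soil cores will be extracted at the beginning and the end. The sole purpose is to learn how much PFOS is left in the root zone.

A soil core measures the PFOS present in the sampled layer, regardless of where the rest has gone. A leachate sample is different, because it records only what has completed the journey to the outlet. A thick, drained sand bed retains PFOS and delays its main arrival by months. When release is inferred from leachate, the bed's lag must therefore be assessed and its contents counted.

In the present case, the quantity wanted is the stock in the topsoil, and it is measured directly. PFOS held in the sand has already left the root zone. Whether it is now in the bed or in the drain makes no difference to the calculation, and ordinary coring is appropriate.

1. Before irrigation, take replicate cores through the full topsoil depth, spreading them across the surface to capture variation. Plug and mark the holes so that they neither channel water nor get sampled again.

2. After the year, take a matching set from fresh positions. Stop at the boundary with the sand and trim off any adhering grains, since they lie outside the zone of interest.

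3. Weigh each core and determine moisture on a subsample. Calculate dry bulk density from dry mass and core volume.

4. Homogenise, extract and analyse both sets by the same procedure, with the usual blanks and recovery checks.

5. Calculate the stock as concentration × dry bulk density × depth. Concentration in µg/kg, density in kg/m³ and depth in metres give µg/m². If the final concentration were 40 µg/kg and the density 1,200 kg/m³, the 0.25 m layer would hold 12,000 µg/m².

6. Divide the final stock by the initial stock to obtain the fraction remaining, and estimate its uncertainty from the replicates.

This question calls for neither a lag test nor a redesigned base. Build the lysimeter as planned and report the root-zone stock from the cores.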